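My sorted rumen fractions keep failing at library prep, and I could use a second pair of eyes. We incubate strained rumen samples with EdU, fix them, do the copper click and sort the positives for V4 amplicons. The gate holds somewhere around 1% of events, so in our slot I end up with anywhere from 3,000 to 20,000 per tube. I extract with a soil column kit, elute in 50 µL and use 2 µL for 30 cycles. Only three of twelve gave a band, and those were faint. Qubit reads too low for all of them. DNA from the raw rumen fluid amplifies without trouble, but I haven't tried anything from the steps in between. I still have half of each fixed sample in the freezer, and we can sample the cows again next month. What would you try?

Too little template is my bet. Your 2 µL represents only 120 to 800 cells before column losses, so Qubit will read low regardless.

1. Skip the column. Sort into low-bind tubes, lyse in minimal volume with proteinase K, heat-inactivate and run 35 cycles, sequencing sheath blanks alongside.
2. Copper can fragment DNA. Try a picolyl azide with less copper, plus THPTA.
3. Formaldehyde, if used, hinders amplification. Extend digestion overnight at 56°C, and try 50% ethanol fixation next month.

First, use one frozen sample to compare fixed, clicked and sorted cells by 16S qPCR, at about 10,000 cells each, with both column and direct lysis. The step where signal drops is your culprit. If yields stay marginal, pool sorts toward 100,000 cells.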